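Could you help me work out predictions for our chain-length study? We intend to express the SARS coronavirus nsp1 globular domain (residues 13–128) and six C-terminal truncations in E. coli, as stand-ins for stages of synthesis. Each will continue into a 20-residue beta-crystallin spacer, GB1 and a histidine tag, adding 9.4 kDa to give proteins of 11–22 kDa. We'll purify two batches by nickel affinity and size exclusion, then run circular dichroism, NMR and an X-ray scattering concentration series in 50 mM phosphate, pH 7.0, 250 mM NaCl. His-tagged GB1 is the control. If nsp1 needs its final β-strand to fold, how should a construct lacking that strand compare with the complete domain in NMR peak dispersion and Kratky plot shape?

Let's draw the molecule as three pieces: roughly 12.5 kDa of nsp1, a flexible spacer and a small, stable GB1 domain with its tag. Both techniques see all three. GB1 will give dispersed NMR peaks and some compact scattering even when nsp1 unfolds, while the spacer and tag add disorder even when it folds. Could that hide the difference? It might in the shortest constructs, but one missing only the final strand is still over half nsp1. Unfolding that much of the chain should be clear, and our control identifies the GB1 peaks.

Next we should ask whether GB1 could stick to nsp1 or hold it in a fold. To change our answer, that contact would have to replace the stabilisation supplied by a whole strand. GB1 is highly soluble and usually behaves independently, the spacer separates the domains, and 250 mM salt weakens electrostatic attraction. That makes rescue unlikely, and substantial contact would shift or broaden GB1 peaks relative to the control.

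An unfolded fragment might also aggregate, losing NMR signal and looking misleadingly large in scattering. GB1 and size exclusion reduce that risk, and our concentration series should reveal appreciable association through a rising apparent mass.

If the final strand is required, we expect the complete domain to show well-dispersed nsp1 amide peaks, across roughly 6.5–10 ppm, alongside those of GB1. Without it, the nsp1 backbone amides should crowd into roughly 7.8–8.6 ppm and its upfield methyl signals should disappear, while the GB1 pattern stays put. The complete fusion should give a clear Kratky hump, broadened and with a somewhat raised tail because of the linker. The truncation should give a weaker hump or shoulder from GB1, followed by a plateau or rise at higher q.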